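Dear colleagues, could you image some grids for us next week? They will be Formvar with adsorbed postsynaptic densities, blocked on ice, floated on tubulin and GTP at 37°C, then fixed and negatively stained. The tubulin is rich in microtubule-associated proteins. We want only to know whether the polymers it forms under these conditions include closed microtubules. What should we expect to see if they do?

We'd be glad to. Your reaction takes place against a solid, and solids can hold on to material that has no affinity for the specimen. Cold-blocked Formvar can do this to microtubules at 37°C, creating chance contacts with densities. People who score those contacts therefore need another serum block at the assay temperature.

Your question, though, is whether microtubules are there at all. The film may well retain some, but a microtubule stuck to film answers that just as well as one attached to a density.

Expect long, parallel-sided filaments roughly 25 nm across, somewhat wider if flattened, with fine lengthwise striations and often a stain-filled centre. They may be anywhere in the field. Prepare the grids as you planned, and we'll photograph the polymers at high magnification.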